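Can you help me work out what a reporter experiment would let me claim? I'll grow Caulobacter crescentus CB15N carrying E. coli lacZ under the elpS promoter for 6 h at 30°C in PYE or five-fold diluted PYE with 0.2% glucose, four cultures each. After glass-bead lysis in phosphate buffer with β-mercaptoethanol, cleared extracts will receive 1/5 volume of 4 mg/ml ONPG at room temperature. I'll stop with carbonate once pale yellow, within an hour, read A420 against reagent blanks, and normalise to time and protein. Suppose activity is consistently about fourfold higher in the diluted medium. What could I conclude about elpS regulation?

The yellow colour reports ONPG cleavage by anything in the extract, so I first wonder whether Caulobacter's own enzymes could contribute. Reagent blanks wouldn't reveal that. Caulobacter can use lactose, but its background in ONPG assays is low, which is why lacZ is a standard reporter in CB15N. To create the whole difference, native activity would have to rise by three times the entire signal from the PYE cultures. That seems unlikely unless the promoter is almost silent. A promoterless-vector strain in both media would put a number on it, and a constant background would actually make fourfold an underestimate.

Next I consider whether the normalisation could create the difference. Clearing the extracts removes most scattering, stopping at pale yellow keeps substrate in excess, and dividing by extract protein largely cancels unequal breakage. LacZ is stable, so slower growth could raise its share of total protein somewhat. But slower-growing cells also make protein more slowly overall, so a fourfold enrichment still implies a substantial shift towards reporter synthesis. I'd treat the number as activity accumulated over six hours, which need not equal the change in instantaneous transcription rate.

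Then I ask what the cells are responding to. Diluting PYE lowers phosphate, amino acids and other nutrients together, while the glucose changes the carbon supply. That leaves the comparison valid but the trigger unidentified. Phosphate limitation is a sensible candidate, since added carbon lets the cells draw down an already small supply.

I would conclude that the elpS promoter responds to medium composition, driving about fourfold more reporter expression in diluted PYE with glucose, most likely through increased transcription. I wouldn't yet claim a particular signal, or a matching rise in ElpS protein. Next I'd compare both PYE strengths with and without glucose, add phosphate back to the diluted medium, and confirm the response by measuring native elpS mRNA.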